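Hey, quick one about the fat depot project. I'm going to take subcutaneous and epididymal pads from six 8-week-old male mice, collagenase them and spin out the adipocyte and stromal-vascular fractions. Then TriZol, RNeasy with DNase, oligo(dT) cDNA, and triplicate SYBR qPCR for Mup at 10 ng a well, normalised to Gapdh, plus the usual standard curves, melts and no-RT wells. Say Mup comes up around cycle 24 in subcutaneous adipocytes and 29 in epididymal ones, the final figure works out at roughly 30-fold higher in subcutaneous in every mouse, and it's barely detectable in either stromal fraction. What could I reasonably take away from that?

Each qPCR cycle roughly doubles the product, so five cycles at equal input means about 32-fold before any normalisation. Gapdh can vary between depots, but your normalised figure is almost identical to the raw one, so it barely differed here and hasn't created the gap.

With clean controls and all six mice agreeing, you can say that Mup mRNA is roughly 30-fold more abundant in subcutaneous than epididymal adipocytes in these young males, and that expression in these pads comes mainly from adipocytes, with very little from stromal-vascular cells. Mup genes are very similar, so call it Mup family expression unless your primers distinguish them.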